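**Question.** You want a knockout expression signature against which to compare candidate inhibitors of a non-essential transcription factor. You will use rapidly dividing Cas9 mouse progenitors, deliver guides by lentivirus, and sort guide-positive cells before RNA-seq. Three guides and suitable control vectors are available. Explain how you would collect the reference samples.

**Model answer.** Untransduced cells are the obvious worry, but sorting removes them.

The reference will, however, be a snapshot of a changing response, and secondary changes can cancel primary ones. When fat export is blocked by inhibiting dynamin in the fly gut, droplets accumulate within hours but dwindle after a day, possibly because uptake also fails.

Here, selection or compensation might flatten the reference, making a good inhibitor appear to act off target.

An edited pool's response can be large on days 3–5 yet absent by about day 7, even after sorting and for a non-essential factor. I would therefore harvest on day 4 (day 2 for an essential gene), with time-matched controls. Since fading is not consistently reported, I would check days 3, 5 and 7 too. I would not accept a featureless late profile without those earlier samples.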